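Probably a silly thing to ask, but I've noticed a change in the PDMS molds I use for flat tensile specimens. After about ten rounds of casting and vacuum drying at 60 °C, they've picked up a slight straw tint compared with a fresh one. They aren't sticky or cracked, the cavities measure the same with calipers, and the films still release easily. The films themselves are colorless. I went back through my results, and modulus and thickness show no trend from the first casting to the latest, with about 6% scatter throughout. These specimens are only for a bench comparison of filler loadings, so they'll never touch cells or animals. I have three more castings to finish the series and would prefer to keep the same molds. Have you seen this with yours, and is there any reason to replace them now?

There's no reason to replace them, so keep the same molds for your last three castings. A slight straw tint is common in PDMS that has been repeatedly heated and exposed to casting solutions. It usually comes from traces of absorbed material or slight discoloration of catalyst residues, and 60 °C is far below the temperature at which the silicone itself degrades.

You've already checked the things that matter. The cavities are the same size, the surfaces release cleanly, and the films pick up no color. Modulus and thickness show no drift, and 6% scatter is quite respectable for cast tensile specimens. Keeping the molds also avoids introducing a new variable near the end of the series.

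Carry on with your present cleaning and drying routine. I wouldn't try to remove the tint with a solvent soak or a hotter bake, since many solvents swell PDMS and extra heat can stiffen and shrink it slightly. If dust or film residue collects in the cavities, ordinary adhesive tape lifts it off nicely. Store the molds flat and covered between runs.

Retire a mold when it turns tacky, starts holding on to films, no longer lies flat, or gets nicked along the gauge section, where a flaw would transfer to the specimen edge and cause early breaks. Nothing you describe suggests that will happen within three more rounds.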